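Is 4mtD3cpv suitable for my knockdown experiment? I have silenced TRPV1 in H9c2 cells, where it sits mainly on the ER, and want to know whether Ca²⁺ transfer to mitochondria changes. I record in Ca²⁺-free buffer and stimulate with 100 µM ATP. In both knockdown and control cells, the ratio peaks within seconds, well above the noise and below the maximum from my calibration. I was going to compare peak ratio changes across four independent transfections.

Yes, keep your sensor and compare the peaks.

Sensitivity becomes a concern in these cells when you open ER TRPV1 directly, for instance with resiniferatoxin. That produces a slow leak, which SERCA partly cancels, and matrix Ca²⁺ may stay so near its resting 0.1 µM that 4mtD3cpv shows nothing. That experiment calls for mito-R-GECO1.

Your stimulus, though, is ATP. It opens IP₃ receptors and delivers a large, rapid pulse, which suits a probe with a Kd around 0.6 µM. Both of your groups already give peaks within its working range. Switching would cost you the ratio's protection against movement and expression differences, and a higher-affinity probe might clip the very peaks you want to measure.

Subtract background in each channel, divide FRET emission by donor emission to get R, and calculate (Rpeak − R₀)/R₀, where R₀ is the average before ATP. Report R₀ too, in case silencing shifts the resting level. Average the cells within each transfection, then compare knockdown with its matched control, treating the four transfections as your replicates.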